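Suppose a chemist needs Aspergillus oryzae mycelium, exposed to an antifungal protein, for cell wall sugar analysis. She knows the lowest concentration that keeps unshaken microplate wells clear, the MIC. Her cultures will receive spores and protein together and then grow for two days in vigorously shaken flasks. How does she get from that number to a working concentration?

An MIC records where growth fails under one set of conditions. Flasks change mixing, aeration and volume together, so that threshold need not carry over. Growth can vanish near MIC/60 and fall about 95% near MIC/130, despite richer broth and more spores. The evidence is narrow and the cause unknown, so no conversion formula follows.

She must therefore measure yield under her final flask conditions, halving doses from MIC/16 to about MIC/1,000 beside an untreated control, and choose one giving reproducible partial growth. If only immediate effects matter, she can briefly treat pregrown mycelium.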